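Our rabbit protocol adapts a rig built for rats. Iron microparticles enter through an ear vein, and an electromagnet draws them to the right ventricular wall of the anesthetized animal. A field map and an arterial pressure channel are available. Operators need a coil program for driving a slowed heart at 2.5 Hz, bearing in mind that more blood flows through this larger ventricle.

The usual response to greater flow is to leave some current on between beats, but this saves particles at the expense of nearly all pacing. Excitation appears to need a fresh tap on the wall, which clamped particles cannot give. Stretching the pulse has the same drawback.

1. Load under a constant field, continuing for 30–60 seconds after injection, so that a deposit forms before pacing starts. The rat values of about 0.2 T and 42 T/m are a starting point.
2. Give 50 ms square pulses at twice the loading current, with 350 ms at zero. The long pause lets the deposit loosen, and is worth the iron carried away.
3. Fit a low-coercivity core and check the pause with a current probe, since leftover field could defeat the release.
4. Judge capture by arterial pressure, as magnetic pulses corrupt the ECG.

These settings are extrapolated from scant work in other species. If another program fails, move to this one without adding iron. The onset of capture would implicate that program.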